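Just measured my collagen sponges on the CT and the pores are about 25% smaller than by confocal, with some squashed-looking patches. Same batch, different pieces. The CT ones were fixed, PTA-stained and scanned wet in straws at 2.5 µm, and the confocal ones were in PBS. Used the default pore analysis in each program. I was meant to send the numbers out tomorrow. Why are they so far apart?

Most likely the CT pieces really did shrink and get compressed. Fixation and acidic PTA can change collagen dimensions, especially if ethanol was involved, and squashed patches suggest damage from forceps or a tight straw. However, the two default analyses could also differ by 25% on their own, so I wouldn't send these as equivalent measurements.

You can check the main causes today:

- Look at where the squashed patches lie. Pores flattened along the straw wall or cut edges indicate handling damage, so remeasure the undamaged interior and note the exclusion.
- Compare the pieces with their original dimensions, if known. Better still, image a stained piece on the confocal in its scanning liquid. Smaller pores than in your PBS pieces, using the same analysis, point to preparation.
- Check what each program calls pore size. CT software often fits spheres in 3D, while confocal analysis often gives 2D equivalent diameters. Run slices from both through the same Fiji measurement at matched pixel size and orientation.
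- Overlay the segmentation on the raw images. Thin, strongly stained walls are easily thickened at 2.5 µm, shrinking the pores, while faint confocal walls can vanish and merge them.

Pieces also vary within a batch, so compare the gap with the spread between pieces, ideally at least three per method.

For tomorrow, I'd report the confocal values as the hydrated pore size, provided the segmentation looks right, with the definition, spread and number of pieces. Hold the CT values back or label them as provisional results from fixed, stained material. Don't apply a correction factor, because the distortion is uneven.

Next time, image the same piece by confocal first, stain it in about 0.3 to 1% aqueous PTA, and float it into a tube wide enough not to squeeze it. Photograph it beside a ruler at each step to see where any shrinkage happens.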